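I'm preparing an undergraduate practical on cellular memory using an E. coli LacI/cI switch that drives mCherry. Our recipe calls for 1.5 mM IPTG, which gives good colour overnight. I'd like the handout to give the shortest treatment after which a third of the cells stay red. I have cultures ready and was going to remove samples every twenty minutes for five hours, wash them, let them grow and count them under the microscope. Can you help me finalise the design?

Trade some of those time points for additional IPTG concentrations. Your schedule would precisely locate the switching time at 1.5 mM, but good overnight colour doesn't mean that dose acts quickly. With this type of switch, a fivefold increase can make the difference between a whole afternoon and about thirty minutes. The evidence is narrow, so try it on your strain before printing anything.

Set up sixteen tubes, pairing 1.5, 3.75, 7.5 and 15 mM with 15 minutes, 30 minutes, an hour and overnight. Keep the high doses even if 3.75 mM changes nothing, provided the cells grow normally. Give each tube two washes and several generations in plain medium. Do the same with a construct lacking the feedback repressor, which should lose its colour.

Count anything above the uninduced background threshold as red, including faint cells. For each concentration, note the first time that reaches a third. If the top dose is still improving matters, go higher, then fill in nearby times.

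Check that the colour survives until the class scores it, and print that delay alongside the dose, exposure and expected fraction.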